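You might glance at a glowing DNA band, well clear of free dye, and assume that all its light comes from labelled DNA. In assays that mark nicks with fluorescent nucleotides, you could be wrong. Impurities in the dye stock can travel to that very spot, and show up there even with no DNA added.

You might also see a small band appear on a focal adhesion kinase blot and call it a breakdown product. But some damaged cells make a new protein, FRNK, that duplicates the kinase's tail. Its own transcript exposes it. Both times, position suggested an identity that only a different kind of test could establish.

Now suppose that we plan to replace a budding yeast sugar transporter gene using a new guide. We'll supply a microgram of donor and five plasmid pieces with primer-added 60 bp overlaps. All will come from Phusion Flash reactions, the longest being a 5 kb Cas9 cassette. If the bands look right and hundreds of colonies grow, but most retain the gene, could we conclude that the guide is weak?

Notice that we would once more be trusting a position on a gel. Where the first band hid dye and the second hid FRNK, ours may hide a cassette about 1% too short, with an overlap gone. Yeast can make a selectable circle without it, and we might throw away a good guide that never met Cas9.

A spin column removes dye impurities, but it can't supply missing DNA. Long products of a high-fidelity enzyme probably can have incomplete ends, for reasons still unknown, and this can limit assembly more than point mutations. So purify and dilute each fragment, and re-amplify it with 20-base primers at its outermost ends. Put a blank and an assembled plasmid beside it. If the plasmid amplifies and the cassette doesn't, remake the cassette with PrimeSTAR GXL, accepting the higher error rate. Retest it, transform about 50 fmol of each piece, and judge the guide only after checking the plasmid junctions in unedited colonies.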